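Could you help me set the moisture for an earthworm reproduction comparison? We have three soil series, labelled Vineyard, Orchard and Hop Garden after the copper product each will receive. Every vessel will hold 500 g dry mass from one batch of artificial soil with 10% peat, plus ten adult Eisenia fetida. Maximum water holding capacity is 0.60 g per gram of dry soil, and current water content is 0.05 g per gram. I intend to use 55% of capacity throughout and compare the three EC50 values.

Juvenile counts arise from adults laying cocoons and those cocoons hatching, and both depend on available water as well as on the chemical. A shared percentage of holding capacity can mislead when natural soils are involved, because fine pores hold water at much greater suction. Your three series all come from one batch of artificial soil, so equal water content and packing give them the same water availability. The usual 40–60% suits that material. Go ahead at 55%.

1. Calculate the target water content as 0.55 × 0.60 = 0.33 g per gram of dry soil.

2. Weigh out 525 g of your current soil per vessel, which supplies 500 g of solids and 25 g of water. Each portion needs another 500 × (0.33 − 0.05) = 140 g of water.

3. Prepare a replicated concentration series for each product, with untreated controls. Mix in the product using part of that water, then add the remainder to each vessel. If the dose brings 40 g of water, add 100 g afterwards.

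4. Fill the vessels alike, and confirm starting moisture and pH on spare soil. Add ten weighed adults, record each vessel's mass, and randomize positions at 20 °C.

5. Feed weekly during the adult phase. Replace evaporated water by weighing, allowing for added food, and keep water content within 10% of its starting value.

6. Remove, count and weigh the adults on day 28, and feed once more. Count juveniles on day 56, and recheck moisture and pH.

7. Confirm that controls meet the validity criteria: adult mortality of at most 10%, at least 30 juveniles per vessel, and a coefficient of variation for reproduction of at most 30%.

8. Fit a concentration–response curve for each product and compare the EC50 values, with confidence intervals, in milligrams of copper per kilogram of dry soil.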